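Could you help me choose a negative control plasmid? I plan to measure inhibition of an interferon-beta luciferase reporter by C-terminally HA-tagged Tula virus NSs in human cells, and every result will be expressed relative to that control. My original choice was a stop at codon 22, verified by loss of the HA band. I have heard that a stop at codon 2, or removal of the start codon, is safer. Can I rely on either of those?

A stop at codon 2 is a workable design and my first choice. In plasmid-expressed Puumala NSs it leaves little inhibition, whereas a stop at codon 21 removes the tagged bands and inhibits at least as well as wild type. Tula might or might not share that behaviour. If it does, normalising to your original control could make an active NSs look inert.

Removing only the first start codon is less dependable, because a downstream start can still supply a shorter protein. Here is how I would qualify the control.

1. Make the codon 2 stop in your wild-type plasmid, leaving everything else unchanged. Removing the first start together with the nearby in-frame starts is also workable.

2. Blot for HA beside wild type, using a gel and transfer suited to small proteins. Look for shorter products from downstream starts. If you find them, remove those starts and check again.

3. Keep the codon 22 allele exactly as designed, with all its downstream sequence. The HA sequence can stay at the end of the full frame, beyond the stop, but fuse nothing to the 21-residue peptide.

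4. Run both candidates, wild type and empty vector in the same reporter assay, with equal DNA and the same stimulation. Repeat with independent transfections. This is the decisive step, since two blank blot lanes can hide very different activities.

5. Compare the candidates. If codon 22 inhibits more than the no-product allele, it is an active truncation and unsuitable as your negative. If they match, you can call it null in this assay. Empty vector shows whether the no-product plasmid has any inhibitory effect of its own.

6. Do not substitute a tagged fragment for this comparison. The tagged Puumala peptide is inactive even though the corresponding stop allele works. If you include one, pair it with an otherwise identical untagged construct.

Build the codon 2 plasmid now, and adopt it as your reference once it shows no downstream products and reads close to empty vector.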